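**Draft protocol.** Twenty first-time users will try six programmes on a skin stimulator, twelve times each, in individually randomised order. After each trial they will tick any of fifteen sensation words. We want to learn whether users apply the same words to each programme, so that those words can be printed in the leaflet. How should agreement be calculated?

**Comments.** Habituation is the obvious concern, but randomising the order keeps it from systematically favouring a programme.

Respondents choose their own labels here, so a shared experience may be filed under different names. That makes word correlations understate agreement on how sensations change, with or without baseline removal, and such a question calls for within-person distances.

Your question, however, concerns the names themselves. If one user says "buzzing" and another says "tingling", that is a real disagreement for the leaflet, whatever they felt. Compare the words directly.

1. Tabulate each user's word proportions by programme, excluding unfelt trials.
2. Correlate the tables for every pair of users, and average.
3. For each programme, list the words that most users select.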